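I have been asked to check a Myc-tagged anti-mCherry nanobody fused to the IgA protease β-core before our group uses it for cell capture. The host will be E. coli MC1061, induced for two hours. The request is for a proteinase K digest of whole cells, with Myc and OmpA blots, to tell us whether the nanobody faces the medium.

What would I conclude if half the Myc signal went and OmpA stayed? I'd be tempted to say that half was outside. But in this host, with this kind of fusion, nearly half of periplasmic SurA can be digested while OmpA hardly changes. A fusion can fall by that same amount with no surface staining. So the requested blots lack the comparison I need most.

I'll divide the induced culture, incubate one part with 100 µg/ml proteinase K for 30 minutes at 37 °C, and give the other buffer. After stopping both with PMSF, I'll probe the same samples for Myc, OmpA and SurA and express each loss as a fraction of its mock signal. I'll also stain unpermeabilized cells with anti-Myc.

If Myc only keeps pace with SurA and the cells are dark, I'll say display hasn't been shown. I couldn't say that all of it was inside, because the tag might be buried. I'll approve the construct for capture work only if its loss clearly outstrips SurA's and the surface stains.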